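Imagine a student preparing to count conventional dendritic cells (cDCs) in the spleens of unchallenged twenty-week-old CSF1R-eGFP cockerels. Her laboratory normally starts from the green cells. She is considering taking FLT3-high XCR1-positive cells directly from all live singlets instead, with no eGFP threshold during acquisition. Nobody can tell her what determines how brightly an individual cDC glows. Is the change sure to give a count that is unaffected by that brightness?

Yes. Starting from green cells undercounts because some splenic cDCs in these birds have little or no fluorescence, despite carrying as much surface CSF1R as the rest. They may have silenced the transgene or may simply be the dim tail of one population, but the remedy holds either way, since eGFP plays no part in selecting them. She should confirm her gates with fluorescence-minus-one controls, report the entire FLT3-high XCR1-positive cluster as the total, and only then record its green and non-green fractions for each cockerel.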